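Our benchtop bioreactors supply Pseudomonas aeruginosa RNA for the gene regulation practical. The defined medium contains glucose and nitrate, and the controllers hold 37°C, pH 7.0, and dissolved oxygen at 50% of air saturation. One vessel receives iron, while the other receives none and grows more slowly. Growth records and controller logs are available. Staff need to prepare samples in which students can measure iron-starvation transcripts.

The oxygen setting shows that these cells respire aerobically despite the nitrate, so ordinary iron omission is suitable.

1. Review the oxygen log, because the choice rests on it. In anoxic cultures living on nitrate, omission brings growth almost to a standstill and leaves PrrF and pvdS near baseline, even when cellular iron falls. Those cultures are better given iron plus calprotectin, an Fe(II)-binding protein that permits growth and strong induction. Aerated vessels need no such change.
2. Keep the existing pair of media, and use low-iron water and reagents. Contaminating iron, including any from steel fittings, weakens the contrast.
3. Sample both vessels during active growth at similar densities, so that growth phase does not confuse the comparison.
4. Stabilize the RNA immediately, because dense samples soon use up their oxygen and transcripts change quickly.
5. Measure PrrF and pvdS against a stable reference before class, expecting both to be higher without iron. Findings on these treatments are not uniform across labs, so confirm induction in each batch.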